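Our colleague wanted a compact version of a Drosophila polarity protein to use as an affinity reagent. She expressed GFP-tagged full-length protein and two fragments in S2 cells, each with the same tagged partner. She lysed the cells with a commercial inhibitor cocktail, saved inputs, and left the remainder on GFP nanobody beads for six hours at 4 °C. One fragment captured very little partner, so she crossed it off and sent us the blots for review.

The fragment may have been rejected too soon. Commercial cocktails give little protection against the proteasome, and a fragment can decay in cold lysate while its parent persists. Inputs saved beforehand would look normal.

She should split every lysate, including a partner-only control, between DMSO and fresh 20 µg/mL MG-132, retaining the cocktail and maintaining the dose through dilution and binding. She should then blot unwashed reactions, with their beads, for GFP and partner at zero and six hours. Each six-hour signal divided by its starting signal should approach one. If it does not, she needs shorter binding or different inhibitors, because arithmetic cannot recover a vanished bait. Support for this dose is slight and comes from mammalian Oct4, so this check must decide its value in fly extracts.

She should also check whether the constructs change partner expression. The fair ranking uses bound partner divided by input partner, less the control's ratio, at comparable GFP recovery. Widely differing inputs call for equal additions of separately expressed partner.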